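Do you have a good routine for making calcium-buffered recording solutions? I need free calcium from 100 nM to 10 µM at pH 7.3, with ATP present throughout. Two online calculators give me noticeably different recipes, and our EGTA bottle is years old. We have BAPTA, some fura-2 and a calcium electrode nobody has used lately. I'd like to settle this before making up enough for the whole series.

Calculate with one program, then measure the finished solutions, since old EGTA often holds enough water to outweigh calculator differences.

1. Use 5 mM BAPTA up to 1 µM and order dibromo-BAPTA for higher concentrations. HEDTA is cheaper but also binds magnesium.
2. In MaxChelator, enter ATP, magnesium, temperature, pH and ionic strength. Mismatched settings or binding constants probably explain your two recipes. Hold free magnesium constant.
3. Titrate each chelator stock against standard CaCl2, using the electrode to find the endpoint.
4. Make small batches, adjusting to pH 7.3 last, at recording temperature.
5. Check with fura-2 free acid below 1 µM and the electrode above, calibrating against commercial standards. Expect about 29 mV per decade, and replace the membrane if it falls well short.

Then scale up and freeze aliquots to preserve the ATP.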